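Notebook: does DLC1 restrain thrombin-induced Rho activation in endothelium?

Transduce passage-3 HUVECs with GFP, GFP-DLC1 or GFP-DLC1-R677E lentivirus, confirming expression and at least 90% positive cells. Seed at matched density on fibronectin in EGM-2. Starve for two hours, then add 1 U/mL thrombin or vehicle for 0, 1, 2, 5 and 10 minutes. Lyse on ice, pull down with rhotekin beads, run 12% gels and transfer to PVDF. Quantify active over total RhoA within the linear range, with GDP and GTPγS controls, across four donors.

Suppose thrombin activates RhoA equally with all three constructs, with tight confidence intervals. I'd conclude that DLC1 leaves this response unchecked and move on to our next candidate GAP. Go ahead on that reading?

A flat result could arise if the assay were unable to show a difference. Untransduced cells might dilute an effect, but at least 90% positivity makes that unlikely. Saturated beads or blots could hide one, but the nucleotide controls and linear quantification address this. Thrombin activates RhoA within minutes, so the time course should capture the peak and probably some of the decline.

The harder question is whether the pull-down measures the RhoA that DLC1 can reach. DLC1 is recruited to focal adhesions, on the surface where the cell meets the fibronectin, and a GAP acts only on Rho that it encounters. Lysis pools that surface with every other membrane. If thrombin activates RhoA widely and the basal pool is a small share of the total, DLC1 could suppress it almost completely while the blot barely changes. Tight intervals would then describe the cellular total precisely without testing local restraint. Removing DLC1 and repeating the pull-down would suffer from the same averaging.

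The supportable conclusion is that added DLC1 does not reduce bulk RhoA activation. Moving on would risk discarding a real local regulator.

The one addition is to image active Rho at the basal membrane with the same three constructs, using TIRF microscopy and a red relocation sensor such as dT-2xrGBD. Record about every 10 seconds, from 3 minutes before thrombin to 12 minutes afterwards, and normalise each cell's footprint intensity to its own baseline. A rise with GFP and R677E that is flattened by wild-type DLC1 would show GAP-dependent restraint despite the unchanged blots. DLC1 should stay on the list until that result is in.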